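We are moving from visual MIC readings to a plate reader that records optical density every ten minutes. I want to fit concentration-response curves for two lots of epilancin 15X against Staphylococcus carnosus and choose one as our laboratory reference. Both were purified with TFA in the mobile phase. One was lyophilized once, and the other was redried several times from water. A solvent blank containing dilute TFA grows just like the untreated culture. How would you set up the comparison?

Put both lots into the chloride form before loading the reader. Your blank shows that dilute TFA leaves the cells alone, but it cannot reveal an effect on the peptide. Trifluoroacetate stays paired with basic residues despite redrying from water, and it can make epilancin 15X seem considerably less active however you record growth.

1. Set aside a little of each lot, and dissolve the rest in 2 mM HCl. About 3 mL per mg is suitable. Much stronger acid risks damaging the dehydroamino acids.
2. Freeze the solutions in liquid nitrogen and lyophilize overnight.
3. Do this at least twice more with fresh acid, treating the lots alike.
4. Reconstitute in sterile water and quantify each stock, since handling loses material and the salt weight changes.
5. Record curves across twofold dilutions from 20 to about 0.01 µM.

Check integrity by mass spectrometry and trifluoroacetate removal by ion chromatography. There is too little evidence to predict how far your curves will move, so include the reserved portions in replicate at the same molar concentrations.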